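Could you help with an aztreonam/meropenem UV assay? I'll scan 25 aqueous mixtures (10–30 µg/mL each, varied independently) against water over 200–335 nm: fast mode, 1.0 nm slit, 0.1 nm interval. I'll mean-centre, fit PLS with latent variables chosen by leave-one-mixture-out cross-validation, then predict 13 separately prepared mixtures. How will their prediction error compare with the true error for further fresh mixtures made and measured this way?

Let's start with what the instrument sees, which is the summed absorbance of two drugs with different spectra, plus baseline and noise. Because we vary the concentrations independently, the model cannot use one drug as a proxy for the other.

Could we get convincing predictions without a real relationship? We have about 1,350 highly correlated points and only 25 mixtures, so choosing the number of latent variables can make the cross-validation error slightly optimistic. However, the 13 new mixtures play no part in that choice. If we had fitted only noise, their errors would be comparable to the concentration spread, several µg/mL, and we would see the failure.

What else changes the signal? Fast scanning adds noise, stray light can bend the response near 200 nm, and meropenem slowly hydrolyses in water. These could worsen the assay, but they affect the test mixtures and future fresh mixtures alike, so the test error includes them. Hydrolysis should also be slight with prompt measurement. A shared stock error would go unseen, though careful weighing should keep it to a few tenths of a percent, and fresh stocks for the test set would cover it.

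We should therefore expect the error on the 13 mixtures to be a fair, approximately unbiased estimate of the true error for further mixtures made and measured this way. With 13 samples, each drug's root-mean-square error is uncertain by roughly 20% at one standard error, in either direction. We just need to span the intended range and fix the model before examining those predictions.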